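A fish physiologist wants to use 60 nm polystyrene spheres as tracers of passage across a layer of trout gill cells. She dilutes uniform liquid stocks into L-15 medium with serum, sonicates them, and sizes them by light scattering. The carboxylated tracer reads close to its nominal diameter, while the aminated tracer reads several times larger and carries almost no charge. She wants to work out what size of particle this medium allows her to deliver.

Measured size reflects stock, medium and handling together. Low charge need not cause immediate clumping, while sonication can aggregate aminated polystyrene at settings that suit carboxylated beads. One reading therefore cannot isolate the medium's contribution.

Hold stock and medium constant by splitting one dilution. Vortex half, sonicate half, and immediately measure both diameters, checking a medium blank too:

Sonication effect = sonicated diameter − vortexed diameter.

If this is reproducibly positive and the vortexed half stays near bead size, omit sonication. Evidence from other conditions is narrow, so let this comparison decide for L-15.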